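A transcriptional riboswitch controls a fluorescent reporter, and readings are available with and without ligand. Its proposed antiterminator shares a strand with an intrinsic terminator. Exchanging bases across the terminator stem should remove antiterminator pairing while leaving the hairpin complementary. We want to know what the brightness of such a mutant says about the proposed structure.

Let a be the fraction of transcripts that antiterminate, and r the probability that the others escape termination anyway. In a simple model, normalized expression is

E = a + (1 − a)r.

Flipping pairs aims to make a zero, leaving E = r. Darkness follows only if r stays small. However, just four loop-end flips can raise r despite unchanged pairing, GC content, and U-tract. One reading cannot separate these two unknowns.

Therefore, force a to zero independently. For the wild type and each mutant, delete the aptamer, including the antiterminator's upstream strand. That construct's fluorescence F gives r = (F − B)/(C − B), where B is cellular background and C comes from a matched terminator-free reporter.

Since each flip may both lower a and raise r, add flips singly, in separate series from both ends of the shared segment. Seek the smallest mutants with wild-type r and low E in both ligand conditions. Agreement between the series supports the antiterminator. Tolerance is poorly charted across terminators, so measure r for yours.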